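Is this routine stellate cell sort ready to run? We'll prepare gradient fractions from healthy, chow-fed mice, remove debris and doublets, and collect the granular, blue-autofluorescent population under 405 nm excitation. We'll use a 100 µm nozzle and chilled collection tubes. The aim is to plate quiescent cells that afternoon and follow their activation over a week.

Best answer: People often worry about other liver cells riding along attached to stellate cells, but your doublet gate addresses that.

Collecting granular, glowing cells does resemble a case where the strongest signal picks out apparently damaged material. With green-fluorescent hypertrophied stellate cells, the highest side scatter gives mostly opaque cells lacking discrete droplets. That sort needs a ceiling on a linear scatter axis, and even its medium band is only about half intact.

However, that problem concerns the enlarged cells of fatty, fibrotic liver. Your mice are healthy, and you want quiescent cells, whose droplets fluoresce only blue. Sorting on that blue signal with a 405 nm laser is the established method for them.

Go ahead as planned. Gate the distinct blue-positive population among your single cells, collect it, and plate that afternoon.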